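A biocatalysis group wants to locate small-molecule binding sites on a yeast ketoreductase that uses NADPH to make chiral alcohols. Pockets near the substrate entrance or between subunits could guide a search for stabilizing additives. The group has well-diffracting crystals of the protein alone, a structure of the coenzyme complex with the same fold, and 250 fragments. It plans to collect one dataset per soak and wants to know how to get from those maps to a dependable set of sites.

Each map averages the many molecules in one crystal. If a fragment binds a fraction q of them, the density at a point is

ρ = (1 − q)g + qb + noise,

where g is that crystal's ground-state density and b is the bound-state density. PanDDA estimates a mean ground state, μ, across crystals. Subtracting it gives

ρ − μ = q(b − g) + (g − μ) + noise.

The first term is the desired signal. A departure reliably indicates binding only when the second term is small, meaning that the ground state is locally reproducible.

Now let a loop occupy conformation A with fraction f, and B otherwise. Then

g − μ = (f − mean f)(ρA − ρB).

Without coenzyme, f may vary between crystals, creating peaks even when q is zero. Better resolution cannot remove this term, and a matching fold says little about it. PanDDA downweights variable regions, but unusual conformations can still dominate its events.

Where coenzyme holds the loop in one conformation, saturation makes f nearly constant. The group should therefore co-crystallize with it, giving up only a pocket it does not need.

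1. Compare the structures locally for missing residues, weak density and high B-factors. Choose holo if coenzyme orders the region or the comparison is inconclusive.
2. Add coenzyme before setting drops. Requiring occupancy L/(L + Kd) > 0.95 gives L > 19Kd, where L is the free concentration after dilution and binding.
3. Omit substrates and inhibitors, which would reduce q at useful sites.
4. Verify coenzyme density and loop order after a mock soak, adding coenzyme to the soak if occupancy declines.
5. Analyze about 40 solvent-only crystals alongside some fragment soaks. Blanks have q = 0, so recurring loop events expose heterogeneity. Complete the model, and change state if they persist.
6. Inspect leftover density beside convincing ligands, because b includes real protein rearrangements.

Apo screening suits a targeted coenzyme pocket or a clean apo pilot, possibly with conformational clustering. This argument predicts cleaner maps but no particular hit rate, and experimental support is sparse, so the pilot is the test.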